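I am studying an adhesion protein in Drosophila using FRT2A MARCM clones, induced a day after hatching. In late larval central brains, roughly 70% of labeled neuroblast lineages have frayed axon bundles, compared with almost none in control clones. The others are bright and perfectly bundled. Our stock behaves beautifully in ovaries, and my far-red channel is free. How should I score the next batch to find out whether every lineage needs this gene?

Give that free channel to genotyping, because some of your tidy bundles may belong to heterozygous cells. Central brain neuroblasts sometimes stop expressing tub-GAL80 although the transgene is still there, and their daughters stay green too. The mechanism is unknown. It has not been detected in gonads, so your ovaries offer no reassurance.

Either stain for the adhesion protein or detect a GAL4-independent marker placed beyond FRT2A on the GAL80 arm. I prefer the marker, since its loss identifies true mutants even if old protein lingers. A bright, well-formed lineage proves nothing, and neither does an additional UAS reporter or an absence of GAL80 transcript.

When setting up the cross, keep GAL4 to one copy, as more raises spurious labeling. You can reduce it with another GAL80, provided both copies are distal to the FRT on the same arm, but some may remain.

Next, dissect siblings that never had a heat shock and count neuroblast clones in every lobe, entering zero where appropriate. Ideally, add heat-shocked animals without FLP to separate silencing from leaky recombination. Keep the GAL80 insertion, age, diet, temperature, and genetic background alike, because each can shift the rate. Another lab's number will not substitute for yours.

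Have a colleague assign genotypes from the cell bodies without seeing the axons. Score fraying in the confirmed mutants, retain any that bundle normally, and report the number that failed confirmation.

For your existing images, take f as background clones per lobe divided by induced clones per lobe. The mutant frequency is approximately (0.70 − f × control frequency)/(1 − f), provided heterozygotes are normal and induction leaves background unchanged. Resample whole brains for a bootstrap interval, and present this as a sensitivity analysis next to the raw 70%.

Should f approach 0.3, your results are compatible with every lineage needing the gene. Pursue lineage-specific explanations only if normal bundles remain after false clones are accounted for.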